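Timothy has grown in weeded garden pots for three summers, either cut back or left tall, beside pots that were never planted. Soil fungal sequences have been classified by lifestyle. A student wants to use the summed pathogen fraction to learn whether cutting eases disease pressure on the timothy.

Soil collects fungi from every plant present, including moss that survives weeding. The pathogen fraction adds their parasites together, so its treatment difference is D = Σdᵢ, where dᵢ is each taxon's difference in mean share. One moss parasite can therefore supply most of D. Its absence from unplanted pots would not identify its host, since their microclimate differs.

It follows that you should rank taxa by dᵢ/D, check the leaders' hosts, and refit without them. Pursue a mechanism in timothy only if the responding fungi plausibly infect timothy.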